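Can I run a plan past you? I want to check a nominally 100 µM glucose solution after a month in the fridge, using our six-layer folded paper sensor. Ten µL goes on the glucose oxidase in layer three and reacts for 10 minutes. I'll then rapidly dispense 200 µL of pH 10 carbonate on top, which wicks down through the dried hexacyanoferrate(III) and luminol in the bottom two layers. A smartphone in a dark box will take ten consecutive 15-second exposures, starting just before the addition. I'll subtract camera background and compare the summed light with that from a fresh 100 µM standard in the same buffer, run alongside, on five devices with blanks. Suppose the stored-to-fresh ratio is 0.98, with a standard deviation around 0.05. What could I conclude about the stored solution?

The stored solution is still about 98 µM, with no detectable loss of glucose. With five replicates and a standard deviation of 0.05, the 95% confidence interval for the ratio is roughly 0.92 to 1.04, so a loss of a few percent remains possible, but one of 10% or more is unlikely.

Slow wicking could leave some light outside the 150-second recording, but 200 µL should wet a few paper layers within seconds. Both solutions also share the same buffer, device design and timing, so any missed tail would be the same fraction of each signal and cancel in the ratio. You can treat the solution as 100 µM within that precision.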